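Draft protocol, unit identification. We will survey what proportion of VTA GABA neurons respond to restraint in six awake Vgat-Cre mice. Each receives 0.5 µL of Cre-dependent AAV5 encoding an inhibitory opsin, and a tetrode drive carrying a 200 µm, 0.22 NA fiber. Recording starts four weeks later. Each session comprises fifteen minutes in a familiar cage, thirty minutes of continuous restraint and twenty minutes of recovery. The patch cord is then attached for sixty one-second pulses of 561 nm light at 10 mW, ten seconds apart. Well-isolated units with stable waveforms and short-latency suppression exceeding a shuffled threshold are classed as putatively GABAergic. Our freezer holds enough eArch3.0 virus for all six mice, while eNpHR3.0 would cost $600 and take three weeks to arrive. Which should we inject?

The opsin only has to identify units, so the question is whether eArch3.0 would mislabel them in some way that eNpHR3.0 would avoid. Both respond well at 561 nm. Ten milliwatts through a 200 µm core is about 320 mW/mm² at the tip, against typical requirements of several to ten mW/mm². Scattering and spread consume much of that margin, but tetrodes within a few hundred micrometers should get enough, and changing pumps would hardly extend the reach.

My main hesitation with Arch is that it moves protons, and sustained illumination can alter terminal pH and increase spontaneous transmitter release. That is chiefly a concern over tens of seconds to minutes of continuous light. You use one-second pulses at about a 10% duty cycle, and direct hyperpolarization starts within milliseconds. Some accumulation over sixty pulses is possible, but slow drift would not readily mimic suppression locked to each onset. The light also comes after restraint and recovery, so it cannot alter the response you have just recorded.

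Could restraint alter the tagging instead? Stress can weaken chloride extrusion in VTA GABA neurons, and twenty minutes may not reverse that. Arch does not depend on the chloride gradient, though. Halorhodopsin would still hyperpolarize these cells, but would add a chloride load, so this gives you no reason to buy it.

The average power is only about 1 mW, although that hides warming within each pulse, plausibly some tenths of a degree to a degree near the tip. This could shift firing, but it builds more slowly than pump current and would be the same with either virus. Silencing GABA cells should mostly disinhibit their neighbors, which is the wrong sign to pass your criterion. Slow cells are harder to tag: a unit firing at an assumed 2 Hz supplies only about two expected spikes across sixty 20 ms onset windows. Your sample may therefore favor faster cells, but equally so with either opsin.

The $600 and three weeks would buy no identifiable improvement in this survey. Inject the eArch3.0 in all six mice. I'm confident in that choice.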